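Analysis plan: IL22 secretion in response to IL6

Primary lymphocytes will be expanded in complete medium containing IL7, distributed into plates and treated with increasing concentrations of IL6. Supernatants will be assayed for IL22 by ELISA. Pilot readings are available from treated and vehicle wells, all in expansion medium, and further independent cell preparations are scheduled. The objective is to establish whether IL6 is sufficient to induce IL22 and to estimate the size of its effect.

Subtracting vehicle from the pilot readings would credit IL6 with any IL22 that requires both cytokines. IL7 can amplify the response while inducing almost nothing itself, so a low baseline offers no reassurance. Evidence for this is limited to one mouse lymphoma line, and we will test it in our cells.

Cells will be washed thoroughly, and all stimuli prepared in IL7-free medium. IL6 at 0, 1, 10 and 50 ng/ml will be tested in quadruplicate, with and without maintenance IL7. Both arms will include a positive control. At 24 hours, we will measure IL22 and count viable cells in every well.

At each dose, we will calculate these differences in mean IL22:

- A = IL6 alone − vehicle.
- B = both cytokines − IL7 alone.

A is the primary outcome. A reproducibly positive B − A across preparations will indicate a more than additive response.

Because deprivation can mimic synergy, calculations will be repeated per viable cell. If IL7-free cells deteriorate or fail the positive control, we will shorten the assay or use the lowest protective IL7 dose, reporting the response as conditional on IL7.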